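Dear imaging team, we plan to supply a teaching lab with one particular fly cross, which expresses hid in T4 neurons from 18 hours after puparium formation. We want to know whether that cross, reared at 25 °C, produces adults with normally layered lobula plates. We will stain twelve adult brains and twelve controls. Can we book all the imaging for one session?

Yes. Your design does use a final snapshot for a treatment acting during development, and targets that disappear slowly can meanwhile support the tissue. Hid may leave half the membrane signal for over two days, even when adult loss is nearly complete. If you were asking whether layering requires T4, that could mislead you, and you would need to choose a driver by its pupal loss.

However, you are asking what this exact cross produces. Any delay is part of its behaviour and will also occur in the teaching lab. Normal layers answer your question whether or not lingering cells helped build them. Stain both groups together and book one adult session, with identical settings throughout.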